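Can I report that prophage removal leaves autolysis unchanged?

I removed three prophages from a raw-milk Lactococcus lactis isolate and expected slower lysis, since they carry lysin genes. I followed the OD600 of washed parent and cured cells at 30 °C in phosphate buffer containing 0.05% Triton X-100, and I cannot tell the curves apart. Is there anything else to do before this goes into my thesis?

Your only buffer contains Triton, which permeabilizes membranes and can make strains lyse alike even when they otherwise would not. Dropping it may not be enough, because lysis at 30 °C is slow. The comparison you most need is at 37 °C without detergent.

Grow at least three separate cultures of each strain to an OD600 near 0.6. Spin at 5,000 × g for 15 minutes at 4 °C, wash once in 50 mM potassium phosphate, pH 7.0, and resuspend in it to about 0.7. Load one plate for 30 °C and another for 37 °C, each carrying every suspension with and without 0.05% Triton. Read at 15-minute intervals, continuing longer if little happens. Using blanked values, percentage lysis is 100 × (1 − ODt/OD0). Compare strains within conditions against replicate variation, then repeat on a different day.

Look in both directions, since prophages may protect cells despite their lysins. A gap confined to plain buffer hints at the membrane, whereas one surviving Triton favours hydrolases or the wall. The evidence for this pattern is narrow, so your strains may really match.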